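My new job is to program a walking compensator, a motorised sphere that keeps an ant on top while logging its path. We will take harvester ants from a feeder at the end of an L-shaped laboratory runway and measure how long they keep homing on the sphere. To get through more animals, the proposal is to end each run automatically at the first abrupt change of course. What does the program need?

A quick version could report the time to a change of bearing as the whole homing time, and never save the evidence against it. On unfamiliar ground, Veromessor pergandei taken from right-angled trails with 2–3 m legs swing roughly onto the inner leg's bearing before any scattering begins. The trigger is their internal position estimate, so having no corner on the sphere is no protection. I need to check whether it happens on this instrument.

I'll log at least five minutes, continuing past turn two, and segment afterwards at changes above 60° that last 20 cm or more. Each segment gets its own origin. Across n ants, I'll test its headings with Rayleigh's Z = nr², r being mean resultant length, then see whether a directed segment's 95% confidence interval is narrow and includes the inner runway's homeward bearing.

I mustn't require a full leg's walk, because the field turn comes at about half to three-quarters of that distance.

The automatic stop goes. Segments matching the runway will count towards directed travel time.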